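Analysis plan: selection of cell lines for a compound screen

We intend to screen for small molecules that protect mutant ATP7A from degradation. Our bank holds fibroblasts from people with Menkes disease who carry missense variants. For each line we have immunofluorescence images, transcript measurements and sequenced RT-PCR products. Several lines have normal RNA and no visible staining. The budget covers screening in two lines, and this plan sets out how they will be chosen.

Choosing the darkest lines could commit the whole screen to cells that have no shortage of ATP7A. The endogenous protein is visible mainly when concentrated in the trans-Golgi network, so a full complement can escape detection once dispersed. A useful stabiliser might then be rejected because there was nothing to stabilise.

We will therefore treat unstained lines with normal RNA as provisionally mislocalised. That presumption has only a few lines behind it, and eligibility will depend on a Western blot of every candidate beside healthy and ATP7A-deleted cells.

Lines with a normal band will be set aside for work on trafficking and retrieval. Lines with reduced protein will remain eligible only if both transcript quantity and splicing are normal. We will grow these at 30 °C and 37 °C, compare them on a single blot, and prefer those with more protein at 30 °C, which supports a folding defect. If none qualifies, we will seek other lines.

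Screening hits will also be confirmed by blot, since a change in brightness could reflect redistribution alone.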